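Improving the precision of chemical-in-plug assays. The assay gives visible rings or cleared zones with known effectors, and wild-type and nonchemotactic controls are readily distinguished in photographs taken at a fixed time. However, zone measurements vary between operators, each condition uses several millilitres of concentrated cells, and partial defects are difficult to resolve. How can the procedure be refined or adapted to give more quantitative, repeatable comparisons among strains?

The biggest gain will probably come from replacing hand measurements at one time point with automated intensity profiles from a time series.

1. Standardise the cells. Harvest at the same density, wash gently, and resuspend to one OD in about 0.3% buffered agar, cooled to just above setting. Check swimming speed, since slow cells can mimic a sensing defect.
2. Shrink and fix the geometry. About 1 mL fills a well of a 12-well plate. Cut plugs with a biopsy punch, position them with a template, and check that zones stay clear of the walls.
3. Photograph every two minutes for 30 to 60 minutes, using dark-field lighting, locked exposure and constant temperature.
4. In Fiji, subtract the first frame and extract radial profiles. Report ring or clearing amplitude, and define edges at half-maximum to remove operator judgement.
5. Test about five concentrations in threefold steps, because saturating doses hide partial defects.
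6. Run at least three independent cultures on separate days, each alongside wild type, buffer plugs and your nonchemotactic control. Compare strains with day as a blocking factor.

To check the improvement, have two operators run the same coded suspensions. If subtle attractant defects remain unresolved, use capillary assays with cell counts. For repellents or scarce cells, a microscope agarose-plug chamber or microfluidic gradient needs far less suspension.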